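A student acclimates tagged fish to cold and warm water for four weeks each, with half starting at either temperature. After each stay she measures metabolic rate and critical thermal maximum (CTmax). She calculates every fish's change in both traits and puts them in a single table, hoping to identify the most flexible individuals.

**1. Why might two equally flexible fish receive different scores?**

One may have started warm. In killifish, warm acclimation and testing can leave cold CTmax around 1°C higher, and cold metabolism lower, a month later. That reduces the apparent CTmax change and enlarges the metabolic change. Starting cold has no evident effect on warm readings, so equal group sizes only halve the average bias.

**2. What should she do with her existing data?**

She should fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, using log metabolic rate, and compare orders at each temperature with confidence intervals. A difference in the cold alone points to lingering warm history, and she should then estimate the mean response from first measurements only. Individuals should be ranked against others on the same schedule.

**3. How should she schedule a repeat?**

She should test everyone cold first, alongside constant-temperature controls, or give warm starters six to eight cold weeks. Both precautions are reasoned from one species and remain untested, so she should check that cold readings stabilize in successive batches of similarly treated spares.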